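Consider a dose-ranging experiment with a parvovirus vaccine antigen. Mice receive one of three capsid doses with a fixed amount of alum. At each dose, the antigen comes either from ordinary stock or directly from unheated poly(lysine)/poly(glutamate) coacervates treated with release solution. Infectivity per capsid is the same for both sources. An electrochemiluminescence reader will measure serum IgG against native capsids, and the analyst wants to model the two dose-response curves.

The usual approach fits one curve against infectious dose, which wrongly assumes that equally infectious preparations are equally immunogenic.

Start instead from what is injected. For capsid dose D, let e be the fraction of epitopes exposed and a the fraction of antigen adsorbed to alum. As a working model, write titer as T = f(D, e, a), increasing in each. Infectivity fixes neither e nor a, since cell entry requires neither alum nor access to every epitope.

Released antigen brings its polypeptides along. Coating the capsid would reduce e, and competing for alum would reduce a. Either lowers T at fixed D. A polycation adjuvant effect could in principle compensate, but the limited evidence points to a net loss. Predict a lower coacervate curve, while recognizing that these mechanisms are unproven and give no magnitude.

Therefore, fit the sources separately. At each dose, obtain titers from serial serum dilutions and calculate d = mean(ln T, coacervate) − mean(ln T, free). The geometric mean ratio is exp(d), with confidence limits exp(d ± t × SE), where SE is the standard error of d and t is the Student critical value. Claim preservation only when the lower limit exceeds a prespecified margin.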